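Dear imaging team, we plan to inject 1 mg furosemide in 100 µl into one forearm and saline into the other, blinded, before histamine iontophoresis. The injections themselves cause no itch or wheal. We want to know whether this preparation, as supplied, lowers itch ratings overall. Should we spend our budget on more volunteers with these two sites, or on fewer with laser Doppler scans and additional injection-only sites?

Dear colleagues,

A symptom-free injection is easily mistaken for an inactive one, because vessels can dilate without the further events that produce itching or swelling. Saline can leave about 3 cm² of flare, and your dose can add 3–4 cm². Results elsewhere are mixed, so anyone comparing histamine flares should check that background before claiming sensitisation.

Your outcome, though, is overall itch. The hidden flare may well occur, but its area never enters your calculation. Even if altered blood flow influences itching, that belongs to the preparation's overall effect, which is what you want to know.

Choose the larger group with two sites. Randomise the arms, keep the delay to histamine equal, and compare ratings within each person.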